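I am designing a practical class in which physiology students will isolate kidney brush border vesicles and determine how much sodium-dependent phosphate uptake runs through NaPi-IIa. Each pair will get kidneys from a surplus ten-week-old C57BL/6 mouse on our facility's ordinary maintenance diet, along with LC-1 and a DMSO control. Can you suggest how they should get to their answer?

With human kidney, I would have them add NaPi-IIa-selective BAY-767, because LC-1 inhibits every SLC34 transporter and likely gives too high a NaPi-IIa share in that tissue. Your C57BL/6 mice eat a normal diet, so their vesicles have negligible NaPi-IIb/c activity and one inhibitor is sufficient.

Have each pair compare 100 µM LC-1 with vehicle, both in 1% DMSO. They should find NaCl uptake minus KCl uptake for each, then calculate the percentage abolished by LC-1. Let them enter that as their NaPi-IIa estimate.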